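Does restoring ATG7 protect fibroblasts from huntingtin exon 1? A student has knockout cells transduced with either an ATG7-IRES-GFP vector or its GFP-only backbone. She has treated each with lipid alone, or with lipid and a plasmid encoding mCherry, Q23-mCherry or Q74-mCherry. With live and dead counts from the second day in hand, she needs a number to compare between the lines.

Write each live fraction as a baseline multiplied by relative survival: V(c) = B × S(c). Here B reflects culture, handling and lipid, while S(c) reflects receiving and expressing construct c.

Dividing one construct by another gives V(Q74) / V(Q23) = S(Q74) / S(Q23). This equals the desired S(Q74) only when S(Q23) is one. Autophagy-deficient cells already making GFP might tolerate neither Q23 nor mCherry. Any loss shared with Q74 would then cancel, along with ATG7's ability to prevent it.

Lipid-only wells measure B directly, which gives the calculation she needs:

S(c) = V(c) / V(lipid only, same line).

She should compute this for all three plasmids and inspect both baselines. Transfected wells are gated on mCherry and lipid wells cannot be, so she should also verify the conclusion under common gates.

Control toxicity has been little tested across genes, making S(mCherry) her deciding measurement. If it is near one in both lines, mCherry is an acceptable denominator. Otherwise she reports all three S values. Higher S with ATG7 indicates rescue, while expansion-specific harm requires S(Q74) below S(Q23).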